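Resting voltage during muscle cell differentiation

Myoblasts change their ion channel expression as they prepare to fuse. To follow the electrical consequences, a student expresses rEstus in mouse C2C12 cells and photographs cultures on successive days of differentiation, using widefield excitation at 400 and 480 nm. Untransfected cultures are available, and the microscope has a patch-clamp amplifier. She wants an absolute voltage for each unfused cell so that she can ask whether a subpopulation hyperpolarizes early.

The most important decision is to measure only plasma membrane pixels. A center that is dark at 480 nm may hold sensor in compartments that are bright at 400 nm and do not report surface voltage. Including them lowers the ratio and mimics depolarization, so differences in trafficking could resemble electrical subpopulations. Untransfected cultures cannot correct for sensor they do not contain, and a whole-cell calibration accounts only for average contamination.

1. Omit approximately the first second of illumination to let photoswitching settle.
2. On the 480 nm image, trace a peripheral band matching the rim's width. To automate this, apply four 3×3 ridge filters weighted −1, 2, −1 horizontally, vertically, and along each diagonal. Keep each pixel's maximum response, apply an Otsu threshold, and validate against manual tracings before quantifying.
3. Place the selection over the 400 nm image. Reject segments that touch internal spots or have poor membrane localization.
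4. From the same pixels in both images, calculate R = (mean F480 − background480)/(mean F400 − background400). Estimate the 400 nm background carefully, because this weak signal overlaps autofluorescence.
5. Image voltage-clamped myoblasts with matching optics, selection rule, and buffered extracellular pH. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], where Rmax is the upper plateau, ΔR the span, Vhalf the midpoint, and k the slope factor. Curves from individual cells should nearly overlap.
6. Calculate V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], treating values near either plateau as unreliable.
7. Add 1 µM gramicidin, which should gather cells near 0 mV. Examine strongly positive cells for internal 400 nm fluorescence.

Support for this selection rule is qualitative and comes from rEstus in HEK293T cells. In myoblasts, therefore, inspect both channels at every stage and try several band widths, narrowing the band whenever added interior lowers R.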